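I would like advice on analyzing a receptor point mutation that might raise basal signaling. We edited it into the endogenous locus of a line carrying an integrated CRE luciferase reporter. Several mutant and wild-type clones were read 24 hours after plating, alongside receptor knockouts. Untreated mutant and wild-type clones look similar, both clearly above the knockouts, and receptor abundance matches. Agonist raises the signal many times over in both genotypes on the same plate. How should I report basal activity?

Use the readings you have and make the ordinary comparison. Similar signals can mislead when two transiently overexpressed proteins push a reporter as high as it will go. In that setting, you would harvest at around 9 hours or reduce the plasmid. Your receptors are expressed from their own locus, and agonist drives the same reporter far above its resting level. Extra basal activity therefore had plenty of room to appear.

1. Normalize each untreated well for cell number in your usual way.
2. Divide by the knockout value from the same plate to obtain fold induction.
3. Average technical wells within each clone, and treat independent clones as the biological replicates.
4. Divide mean mutant induction by mean wild-type induction, and give a confidence interval that reflects variation among clones.

Show the abundance and agonist data beside that ratio, and state the reading time. If the interval is narrow and includes one, report no detectable change in basal signaling with this line and reporter. You do not need an earlier harvest.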